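Inhibitors of fibril-assisted assembly are meant to reveal which amyloid clusters arise on fibrils and which from free protein. Clusters are counted by the leaks they cause in vesicles. An inhibitor that also inactivates existing clusters makes the fibril route seem responsible for both kinds.

Peroxide is meant to reveal how joining two cysteines changes a channel's current. It can also suppress current through one unjoined cysteine, possibly by oxidising it permanently. With either reagent, an unadvertised action swells the advertised one.

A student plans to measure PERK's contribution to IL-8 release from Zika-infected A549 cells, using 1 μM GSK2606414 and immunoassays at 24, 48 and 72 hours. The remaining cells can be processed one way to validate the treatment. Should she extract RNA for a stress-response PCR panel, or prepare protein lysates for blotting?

Her estimate likewise absorbs any second action, so validation must be able to expose one. The sensor IRE1α corresponds to the unjoined cysteine: if it supports IL-8 release and the drug weakens it, PERK's share is overstated.

In these cells, IRE1α phosphorylation is indeed partly reduced at 48 and 72 hours, though intact at 24. The mechanism is unknown, and titration fails to isolate PERK inhibition. Downstream markers could miss the change, because spliced XBP1 and ATF4 protein decline while the sensors remain phosphorylated.

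She should choose lysates, probe PERK and phosphorylated and total IRE1α at every time, and compare IRE1α's phosphorylated-to-total ratio with vehicle. Where it falls, she should test attribution by PERK depletion.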